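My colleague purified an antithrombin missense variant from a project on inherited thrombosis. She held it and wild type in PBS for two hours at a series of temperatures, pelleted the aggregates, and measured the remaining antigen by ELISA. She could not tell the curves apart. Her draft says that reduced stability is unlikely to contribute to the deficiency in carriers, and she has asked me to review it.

That conclusion may be a false negative. Antithrombin is made in crowded cells and circulates in protein-rich plasma, and PBS can hide a tendency to aggregate in such surroundings.

She should repeat the experiment with both proteins in both PBS and 30% Ficoll. One part of 1 mg/ml protein goes into three parts of either PBS or 40% (w/v) Ficoll 70 in PBS. Triplicates of all four mixtures are heated together for two hours, at 2°C intervals around each transition, while matched controls stay at 4°C. After chilling, she should dilute everything to the same low Ficoll concentration, because Ficoll slows pelleting. She can then spin at 10,000 × g for 20 minutes and run the ELISA with matched standards.

For each medium, she should normalise to the cold controls and subtract the wild-type midpoint from the variant's. A gap that is reliably more negative in Ficoll reveals a weakness that PBS missed. Little is known about how common this is, so her draft should meanwhile claim similarity in PBS only.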